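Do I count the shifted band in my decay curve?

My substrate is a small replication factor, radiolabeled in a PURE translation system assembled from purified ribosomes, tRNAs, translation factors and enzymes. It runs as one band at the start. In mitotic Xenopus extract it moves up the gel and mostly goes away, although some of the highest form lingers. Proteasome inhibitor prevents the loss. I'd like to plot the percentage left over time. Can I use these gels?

Yes, use them and count that band. A lingering top form deserves an extra control when the protein comes from reticulocyte lysate, whose kinases can start it on the way to protective hyperphosphorylation before the clock starts. In that case you would also test an aliquot dephosphorylated on beads. Your defined translation system has no such protein kinases, so the shift developed in the extract and belongs in the result. Add up every form in each lane, subtract background, divide by the corresponding starting total, and multiply by 100.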